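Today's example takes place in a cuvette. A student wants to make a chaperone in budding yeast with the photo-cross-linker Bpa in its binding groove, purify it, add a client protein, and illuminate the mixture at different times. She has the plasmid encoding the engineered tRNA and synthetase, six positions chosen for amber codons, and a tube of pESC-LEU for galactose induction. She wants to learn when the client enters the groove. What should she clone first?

Most of you would insert the chaperone gene and start mutagenesis. I would start with the empty vector, because its marker brought along a neighbor. The LEU2 fragment in pESC-LEU includes a leucine tRNA gene, which is reported to greatly reduce Bpa incorporation.

Why should that matter in a cuvette? The protein is still made in a cell, and purification cannot add Bpa afterward. The mechanism is unsettled. The extra tRNA might hinder the engineered one, or it might misread amber codons. In the second case, she could purify a full-length chaperone that binds its client and cannot cross-link.

So here is her order of work. First, she reads the actual sequence, since the map may omit the gene. It starts 463 nucleotides before the LEU2 start codon.

Second, she checks that HpaI and SfoI cut nowhere outside that gene, removes the piece between them, and purifies and religates the backbone. Both ends are blunt. If the sites were unsuitable, she would delete the gene by inverse PCR, sparing the LEU2 promoter.

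Third, she sequences the junction and makes sure the plasmid still lets yeast grow without leucine.

Fourth, she inserts the chaperone with a C-terminal tag and a non-amber stop codon. She keeps that parent and makes six single-amber versions, all of which inherit the repair.

Fifth, she induces a few with and without 0.5 mM Bpa. Plenty of full-length protein without Bpa means background readthrough. She also tests a known contact, looking for a shifted band that needs both Bpa and 365 nm light. Only then does she try the time course.

The evidence here is qualitative and concerns this one multicopy vector. You can measure the effect by putting the same mutant on both backbones. And whenever you pick up another LEU2 vector for Bpa work, read upstream of the marker.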